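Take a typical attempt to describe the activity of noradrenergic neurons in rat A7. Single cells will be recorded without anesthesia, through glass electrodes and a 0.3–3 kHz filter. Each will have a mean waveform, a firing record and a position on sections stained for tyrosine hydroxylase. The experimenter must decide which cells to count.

Why not pick broad, notched spikes?

In rat A7, most candidates lack a notch and their widths overlap ordinary ones. Their distinguishing feature is a disproportionately late trough.

What should be calculated?

Time the trough and the post-peak baseline crossing from spike onset, then divide the first by the second. Flag values above about 1.7. That boundary lacks independent validation, so confirm a gap in your histogram.

Does passing establish identity?

No, some other neurons pass too. Call a flagged cell putative noradrenergic only if it lies among stained neurons, counting slow, regular firing as support.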